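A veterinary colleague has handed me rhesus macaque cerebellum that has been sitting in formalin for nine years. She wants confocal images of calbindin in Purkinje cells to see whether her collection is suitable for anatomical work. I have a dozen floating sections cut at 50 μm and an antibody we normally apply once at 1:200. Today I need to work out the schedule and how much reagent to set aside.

I should budget for three batches of primary. In similarly aged human brain, one 72-hour soak can leave weak, shallow staining that further soaks often rescue without retrieval or clearing. Stopping early could make me write off her collection unfairly.

I'll dim autofluorescence with 18–24 hours of ultraviolet exposure, permeabilize and block, then give two cold 72-hour incubations, each in newly mixed 1:200 antibody, keeping a third in reserve. Any 100 μm sections would get three, plus secondary twice. I'm extrapolating to macaque, so I'll compare staining depth against a neighboring section incubated once.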